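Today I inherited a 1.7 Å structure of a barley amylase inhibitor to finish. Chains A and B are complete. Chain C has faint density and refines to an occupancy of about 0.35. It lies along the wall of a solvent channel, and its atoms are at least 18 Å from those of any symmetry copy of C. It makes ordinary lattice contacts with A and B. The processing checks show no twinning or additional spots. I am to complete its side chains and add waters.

Most people would lower the contour and build C in the measured cell, so I will start by asking whether that density can be read as one molecule.

It could not if a chain with occupancy near 1/n shared its space with its own symmetry mate. Two images would then be superimposed at every contour level. I would have reason to build in a temporary n-fold supercell, with reindexed data and free-R flags extended so that REFMAC5 filled in the unmeasured terms.

But the nearest copy of C is 18 Å away. Its density is weak simply because about two-thirds of its sites are empty. A supercell would have nothing to separate and would only add model bias.

I will therefore work as usual. I will fit C in Coot at a lower contour, refine one occupancy for the whole chain and check that its B factors are sensible. Waters that belong only to C will get its occupancy. Then I will check rotamers, geometry, R-free and difference density, and deposit.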